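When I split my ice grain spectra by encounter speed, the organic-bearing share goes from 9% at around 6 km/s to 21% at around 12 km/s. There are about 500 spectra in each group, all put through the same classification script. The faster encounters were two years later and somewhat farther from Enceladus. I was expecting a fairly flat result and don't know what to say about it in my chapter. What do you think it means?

My best bet is that organics are easier to detect at 12 km/s, where impacts produce more ions and fragments. At about five standard errors, the difference is unlikely to be chance.

I'd check these in order:

1. Weak organic peaks may be missed at low speed. Degrade the fast spectra to the slow group's signal-to-noise ratio and see whether the share falls towards 9%.
2. Changed fragmentation may fool the script. Inspect 50 spectra per group, including positives, and adjust the criteria by speed if needed.
3. The populations may really differ. Compare distances or dates at matched speed, if any overlap.

For now, you could write: "The detected organic-bearing fraction rises from 9% to 21%, possibly reflecting speed-dependent detectability. Because speed, date and distance vary together, this does not establish a compositional difference."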